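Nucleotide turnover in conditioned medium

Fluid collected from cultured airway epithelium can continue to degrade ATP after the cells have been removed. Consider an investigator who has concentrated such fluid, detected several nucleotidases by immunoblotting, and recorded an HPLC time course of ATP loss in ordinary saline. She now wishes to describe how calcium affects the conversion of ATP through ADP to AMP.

Measure the calcium requirement of each step with its own substrate. Incubate ATP and ADP separately, comparing calcium plus magnesium against magnesium plus EGTA, and follow each as a percentage of total purines over time. The properties of the most prominent enzyme can predict the wrong direction for a mixture. Although NTPDases accept either ion, chelating calcium can make soluble bladder nucleotidases consume ATP faster yet stop consuming ADP, which then accumulates. Evidence varies between laboratories, so use the paired reactions to determine whether airway enzymes do likewise.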